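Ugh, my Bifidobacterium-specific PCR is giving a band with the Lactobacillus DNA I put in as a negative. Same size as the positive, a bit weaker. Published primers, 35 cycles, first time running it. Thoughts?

My first bet is cross-priming, since 35 cycles can turn a poor match into a decent band. Rerun with a water control to separate the possibilities:

1. If water is clean, try 28 to 30 cycles, 1 to 10 ng of template and a gradient up to 6°C above the published annealing temperature. Use hot-start Taq, since proofreaders can remove discriminating primer bases.
2. If water amplifies too, replace the water, mix and primer dilutions, and set up away from PCR products.
3. If only that Lactobacillus prep stays positive, it may contain Bifidobacterium, especially if it came from a probiotic. Extract again from a single colony.

If it persists, sequence the band. Bifidobacterium means contamination, while Lactobacillus means it's time for different primers.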